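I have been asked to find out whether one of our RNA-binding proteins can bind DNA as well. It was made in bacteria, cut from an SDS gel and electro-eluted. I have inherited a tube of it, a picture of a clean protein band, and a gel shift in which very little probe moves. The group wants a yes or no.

I can't say no yet, because bacterial RNA can survive that whole purification and hide DNA binding. I'll digest one aliquot with RNases A and T1, mock-incubate another, and titrate them side by side against fixed DNA. I need both aliquots without probe, plus DNA with RNase alone, since RNase A can shift DNA. A negative counts only if the digested protein is still soluble and RNA-free by gel and A260/280. Failing either check, I'll try anion exchange, or urea washes and refolding on a column.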